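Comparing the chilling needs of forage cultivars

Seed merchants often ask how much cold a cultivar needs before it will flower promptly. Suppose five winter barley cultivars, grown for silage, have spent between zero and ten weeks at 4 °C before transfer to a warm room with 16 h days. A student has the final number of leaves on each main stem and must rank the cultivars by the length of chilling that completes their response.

The species determines whether these counts suffice. Timothy may respond strongly in heading with little change in leaves, so it needs direct flowering scores. Barley is a winter cereal here, and vernalization ends its leaf initiation sooner, which lowers the final count. The standard analysis therefore applies.

Average the counts for each cultivar at each duration, and locate the start of the lower plateau. Rank cultivars by that duration, treating differences within sampling error as ties. If a curve is still falling at ten weeks, report that saturation was not demonstrated.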